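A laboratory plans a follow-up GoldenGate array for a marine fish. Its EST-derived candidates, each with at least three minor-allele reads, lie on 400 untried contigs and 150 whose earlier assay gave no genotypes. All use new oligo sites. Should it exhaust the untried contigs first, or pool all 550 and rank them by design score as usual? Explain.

Model answer. Some candidates come from sources that have already disappointed. That matters when the earlier result discredits evidence on which the new prediction also rests. A monomorphic result does this, probably because the same misleading reads support several SNPs, and retrying such contigs gives only about two-thirds of the normal yield.

However, that requires an assay that worked and found no variation. These 150 gave no genotypes, so their predictions were never contradicted. Failure probably reflects a local obstacle, such as an intron under an oligo, and barely carries over to new sites. Such contigs yield about as well as untried ones, so the laboratory should pool all 550 and rank them as usual.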